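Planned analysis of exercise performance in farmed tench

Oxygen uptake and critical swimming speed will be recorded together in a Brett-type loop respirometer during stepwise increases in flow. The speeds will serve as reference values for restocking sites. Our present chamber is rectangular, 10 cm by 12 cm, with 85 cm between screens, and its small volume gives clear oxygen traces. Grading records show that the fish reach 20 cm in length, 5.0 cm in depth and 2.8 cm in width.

Reference speeds will come from a larger chamber. Maximum body area, A = π × depth × width / 4, is 11 cm², or about 9% of the present opening. Although conventionally acceptable, this blockage can lower critical speed by upwards of a fifth, probably through faster local flow and a restrained tail stroke. Tail clearance does not prevent the loss, and solid-blocking correction removes only a small share of it.

The new chamber's side will be √(A/b) with blockage b = 0.02, rounded up to 24 cm. Its length will be at least four body lengths, or 80 cm. If oxygen measurement requires less water, those runs will use a 15 cm square chamber, just under 5%.

That ceiling has not been shown to be safe, and the guidance derives from juvenile grass carp. We will therefore compare size-matched tench in the two new chambers, calibrated separately, with the same steps and fatigue endpoint. Overhead video will be scored for repeated surging and for amplitude plateauing as beat frequency rises. Lower or more scattered speeds in the compact chamber will be treated as possible confinement.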